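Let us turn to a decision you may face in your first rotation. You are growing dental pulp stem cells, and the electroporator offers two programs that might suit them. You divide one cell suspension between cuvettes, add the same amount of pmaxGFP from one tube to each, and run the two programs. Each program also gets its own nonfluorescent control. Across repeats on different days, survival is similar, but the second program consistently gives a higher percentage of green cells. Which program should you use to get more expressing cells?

The percentage of green cells depends partly on how brightly each cell glows, because faint cells are lost in autofluorescence. That matters when you rank vectors carrying different reporters. Even a close relative of the kit's GFP, such as TurboGFP, can give fewer positives without any reduction in delivery. In that situation, you would put one identical reporter into both vectors before comparing them.

Now, what went into our cuvettes? It was the same plasmid from the same tube. The reporter, its translation start, the promoter and the backbone are all shared. Whatever brightness advantage this GFP has, both programs enjoy it, and there is nothing to reclone.

So you read this experiment in the ordinary way. Gate on live single cells, set the green threshold with the corresponding negative control, and compare the programs within each day. The second gives a larger expressing fraction every time, and you pay no price in survival. Choose the second program, write its settings in your notebook, and get on with your project.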